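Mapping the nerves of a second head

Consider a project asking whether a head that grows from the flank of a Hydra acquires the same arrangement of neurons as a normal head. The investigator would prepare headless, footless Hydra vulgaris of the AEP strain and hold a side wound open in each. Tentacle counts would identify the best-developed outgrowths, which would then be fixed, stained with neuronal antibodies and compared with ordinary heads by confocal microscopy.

The customary approach is to use the strain already on the shelf and spend one's effort on the staining, but here that would leave no outgrowths to stain. AEP does not make ectopic oral structures after removal of head and foot and 12 hours of transverse impalement. Basel and 105 do. Early molecular markers conceal the difference, since the wound activates Wnt pathway genes in each of the three.

The anatomical project therefore begins with a culture of Basel or 105. A transgenic neuronal reporter derived from AEP might be attractive, but whether such lines share the failure is unknown, and one would have to prove itself in a pilot alongside Basel. Antibody staining makes that detour unnecessary.

To produce the specimens, cut away both ends and at once pass 0.3 mm fishing line across the middle of the column. Withdraw it 12 hours later, rejecting polyps that have healed around it. Count ectopic tentacles on day four to select animals for staining, and take the normal comparison heads from the same Basel or 105 culture.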